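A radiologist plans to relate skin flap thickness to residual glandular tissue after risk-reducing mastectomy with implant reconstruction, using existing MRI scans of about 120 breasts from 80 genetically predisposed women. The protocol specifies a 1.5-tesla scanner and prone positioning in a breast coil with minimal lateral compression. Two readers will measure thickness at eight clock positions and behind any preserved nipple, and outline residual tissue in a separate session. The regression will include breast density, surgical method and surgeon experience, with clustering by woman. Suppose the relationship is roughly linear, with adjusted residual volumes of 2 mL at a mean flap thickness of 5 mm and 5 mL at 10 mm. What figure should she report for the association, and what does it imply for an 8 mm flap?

Let's put the two adjusted points on the board: 2 mL at 5 mm and 5 mL at 10 mm. We have a rise of 3 mL over 5 mm, and since the relationship is roughly linear, one slope describes it. Before using it, we should ask whether the measurements could have manufactured it.

Could positioning distort the flap? Lying prone lets the implant pull on the skin, and compression could thin it locally. But compression is minimal, everyone is scanned the same way, and averaging eight positions dilutes local distortion. Even a uniform 10% error in thickness would change the slope by only about 10%, leaving the association intact. We should simply describe the predictor as thickness on prone MRI, which need not equal what a surgeon measures during the operation.

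Could the two measurements be linked artificially? A thicker flap has more room for gland, but that is the very relationship she wants to quantify. The tissue is outlined separately and is not calculated from thickness, and a thick flap can be nearly all fat. MRI will miss microscopic remnants, so our outcome is visible tissue. To erase the slope, though, it would have to miss about 3 mL more in thin flaps than in thick ones, which is unlikely from blurring at the tissue edges alone.

So we report an adjusted increase of about 0.6 mL of MRI-visible residual glandular tissue per additional millimetre of mean flap thickness, or 3 mL per 5 mm, with the confidence interval from her clustered model. At 8 mm we get 2 + (3 × 0.6), or about 3.8 mL. That lies within the observed range, so the interpolation is sound. It is an average for comparable breasts, around which individuals will vary, and it does not by itself define a safe thickness or a cancer risk.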